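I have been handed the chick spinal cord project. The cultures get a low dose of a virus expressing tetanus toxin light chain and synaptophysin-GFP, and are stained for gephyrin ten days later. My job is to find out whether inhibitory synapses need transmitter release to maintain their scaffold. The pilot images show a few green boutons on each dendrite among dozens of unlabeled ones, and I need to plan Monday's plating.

Those unlabeled boutons are tempting controls, but do I know they release anything? The toxin is an enzyme, so it can destroy VAMP2 while the GFP is still invisible. Many could be silent, shrinking any gephyrin difference however strictly I threshold. The evidence comes from one culture system, so I will stain ours with an antibody to uncleaved VAMP2 that works in chick.

On Monday I need sister coverslips, to be infected with reporter-only virus on the same day and just as sparsely. Then I will compare gephyrin opposite green boutons in both groups.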